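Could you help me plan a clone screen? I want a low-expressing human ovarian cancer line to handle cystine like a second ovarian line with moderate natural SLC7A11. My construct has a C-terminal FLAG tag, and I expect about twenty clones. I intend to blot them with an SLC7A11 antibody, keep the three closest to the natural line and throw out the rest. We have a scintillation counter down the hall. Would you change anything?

Yes, hold on to the darker clones, because you could be throwing out the one you need. A low-expressing human cancer line can require more tagged SLC7A11 than a naturally moderate line makes before their cystine uptake is similar. The broad agreement between band and uptake in unmodified lines is an unsafe calibration for your clones.

Use the blot to pick a spread of expression levels that extends above the natural band. Seed those clones, the parent and the natural line in 12-well plates. Keep them unstressed, and measure uptake in medium with 5 µM cystine and 0.04 µCi of [14C]cystine, adding erastin to parallel wells to verify specificity. Divide counts by lysate protein, then by the parental value. The natural line's result is your target, and will probably be around two to five times the parent's.

Your three keepers are the clones nearest that number, including any that would have looked overloaded on the blot.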